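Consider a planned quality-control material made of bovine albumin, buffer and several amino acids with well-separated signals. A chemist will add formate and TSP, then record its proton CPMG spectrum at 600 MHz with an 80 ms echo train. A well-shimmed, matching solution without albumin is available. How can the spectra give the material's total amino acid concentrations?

Albumin shortens T₂. Does it do so through quick exchange between bound and free molecules? That is the best bet.

Natural linewidth is 1/(πT₂), and the signal surviving an echo train of duration t is exp(−t/T₂). Areas therefore understate totals, and extra width predicts by how much.

Shimming adds width too, so define B as the amino acid's full half-height width increase over the albumin-free solution, minus formate's increase, in Hz. The working relation is empirical: total/visible = 0.567B + 0.9984. For factors up to about 2.5, multiply each formate-referenced concentration accordingly.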